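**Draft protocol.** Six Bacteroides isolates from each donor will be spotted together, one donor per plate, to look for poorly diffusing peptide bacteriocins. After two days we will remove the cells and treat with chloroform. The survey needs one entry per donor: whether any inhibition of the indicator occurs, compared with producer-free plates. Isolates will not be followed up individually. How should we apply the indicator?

**Comments.** An ordinary overlay would run liquid across a loosely held deposit, and flow can shift such things, much as rinsing probably loosens weakly attached 293T cells from a culture vessel. Molten agar apparently moves some Bacteroides peptides into streaks and distant patches, so real activity can be credited to the wrong spot.

That error requires a question about individual spots, however, and yours concerns the whole plate. Peptide may well move, but wherever it lands, it came from the same donor and counts as inhibition. Use the standard method:

1. Air the plates until the chloroform has gone.
2. Mix the indicator into cooled molten top agar and pour.
3. Let it set, and incubate anaerobically.
4. Record inhibition as present or absent for each donor, against the producer-free plates.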